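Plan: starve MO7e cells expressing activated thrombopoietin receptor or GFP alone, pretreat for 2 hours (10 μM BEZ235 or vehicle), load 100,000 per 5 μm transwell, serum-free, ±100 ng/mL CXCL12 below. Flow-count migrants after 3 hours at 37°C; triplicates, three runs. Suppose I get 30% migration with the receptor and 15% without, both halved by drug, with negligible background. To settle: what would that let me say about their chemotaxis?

Let's put up the four numbers: 30% and 15% with vehicle, then 15% and 7.5% with drug. Negligible background tells us that crossing depends on CXCL12, so the receptor isn't simply making cells wander through.

Could the drug be killing them? We would need about half the cells to be dead or immobilised within five hours. PI3K/mTOR inhibition is mainly cytostatic at first, and substantial apoptosis usually takes much longer. We also get the same proportional fall in cells with and without the receptor's survival signal, so death is an unlikely explanation.

Starvation could favour the receptor line, because MO7e cells depend on growth factors. Again, we would need to lose about half the controls, which is unlikely after an ordinary starvation of hours to overnight. Annexin V staining of the input cells would cover both points.

The dose matters more for naming the target. At 10 μM, BEZ235 inhibits PI3K, mTOR and related kinases such as DNA-PK. PI3K/mTOR is the likeliest route for a rapid migration effect, but we can't separate those two.

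We can therefore say that the activated receptor doubles migration towards CXCL12, and that about half the response in each line is BEZ235-sensitive, consistent with a PI3K/mTOR contribution. The receptor's twofold advantage survives the drug, at 15% against 7.5%. Although treated receptor cells land on the untreated control value, we haven't shown that the drug reverses the enhancement or that the receptor acts specifically through this pathway.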